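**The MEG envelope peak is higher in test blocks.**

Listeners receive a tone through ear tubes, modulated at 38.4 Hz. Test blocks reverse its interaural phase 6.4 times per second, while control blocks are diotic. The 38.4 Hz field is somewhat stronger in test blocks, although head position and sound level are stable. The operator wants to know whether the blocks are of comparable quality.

Periodic switching evokes harmonics in MEG as in EEG, and here the sixth coincides with 38.4 Hz. It may boost that peak, although isolated switches cause suppression.

Average complex spectra over whole switching cycles and check 32 and 44.8 Hz. Peaks specific to test blocks and similar in size to the increase suggest overlap without proving it. In that case, assess quality from nonharmonic noise and rejected epochs.

In future, modulate at 76.8 Hz, where harmonics should be faint. Repeat the check at 70.4 and 83.2 Hz, since this advice rests on limited EEG evidence.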